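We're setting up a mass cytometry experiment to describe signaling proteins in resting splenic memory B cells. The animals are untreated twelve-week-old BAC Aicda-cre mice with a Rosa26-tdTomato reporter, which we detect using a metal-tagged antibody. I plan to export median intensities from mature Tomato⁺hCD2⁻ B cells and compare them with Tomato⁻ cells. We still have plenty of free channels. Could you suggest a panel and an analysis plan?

Spend those channels on separate proof of memory. Tomato can be switched on by low Aicda expression in developing B cells, which then join the naive pool looking just like your intended population. They may outnumber real memory cells, in which case your medians would describe naive signaling.

1. Start with a small run that resolves T2 cells using CD93, IgM and CD23. For every spleen, call their Tomato⁺ frequency b, and call the frequency in mature non-germinal-center cells f. Development accounts for about b/f of mature labeling, so long as the labeling rate is stable and survival is alike. The closer this is to one, the less Tomato means. Mice without Cre cannot substitute for this measurement.
2. Identify viable single CD19⁺B220⁺CD138⁻ events and reject other lineages, including CD3⁺ cells, because Tomato also appears in some T cells.
3. Draw successive CD93⁻CD43⁻, CD38⁺GL7⁻ and Tomato⁺hCD2⁻ gates. Labeled naive cells have shed CD93 and are still present here.
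4. Export your main medians from the IgM⁻IgD⁻ subset, using IgG and IgA channels to verify switching.
5. Analyze IgM⁺ candidates on their own. Gate away marginal zone cells with CD21 and CD23, then insist on CD73, CD80 or PD-L2. Acknowledge that true memory cells with none of the three are left out.
6. When events run short, pool animals without relaxing the definition. Another route is immunization, followed by a tagged antigen probe after a minimum of four weeks.
7. Since the instrument destroys cells, flow-sort matching populations from a spare aliquot for JH4 intron sequencing. Use Tomato⁻ naive and germinal center cells as benchmarks. Score the share of sequences carrying mutations, since rare heavily mutated ones distort averages. This can support enrichment but won't certify purity.

Reports on developmental labeling disagree, and yours could be lower. Let the first step settle that, and redo it if you change strain, reporter or age.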